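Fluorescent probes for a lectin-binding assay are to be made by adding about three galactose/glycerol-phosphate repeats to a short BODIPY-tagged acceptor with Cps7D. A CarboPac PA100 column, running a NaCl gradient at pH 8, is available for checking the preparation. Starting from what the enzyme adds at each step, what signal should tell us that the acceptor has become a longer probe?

Each galactose moves a short acceptor earlier on this column, and each glycerol-phosphate moves it later by roughly as much. The net shift per repeat is their sum, which is nearly zero, so three repeats leave retention almost unchanged. Size, however, accumulates, and PAGE reveals the growth.

Run the reaction and unreacted acceptor on a 25% gel and stain with Alcian blue/silver. Because untagged polymer made from scratch also stains, include a no-acceptor reaction. Count the probe as extended when its lane contains products absent from both controls.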